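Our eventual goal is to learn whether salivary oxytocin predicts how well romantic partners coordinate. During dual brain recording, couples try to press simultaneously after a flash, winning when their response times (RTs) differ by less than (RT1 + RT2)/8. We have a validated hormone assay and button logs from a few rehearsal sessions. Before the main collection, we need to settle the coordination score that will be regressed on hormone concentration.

Independent reactions averaging 300 ms, with standard deviations of 40 ms, produce differences with standard deviation √2 × 40 ≈ 57 ms. Roughly 80% fall within the 75 ms margin, so your regression could reflect racing.

The margin must therefore shrink smoothly at speed. Using seconds, set A = (exp(RT) − 1)/2.5 below 1.6 s, and otherwise A = RT. Award wins when the raw gap is below (A1 + A2)/8. Tell couples that fast responding makes winning harder, withholding the formula and breakpoint. Evidence is mixed, so check that coordinating pilot pairs beat racing ones.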